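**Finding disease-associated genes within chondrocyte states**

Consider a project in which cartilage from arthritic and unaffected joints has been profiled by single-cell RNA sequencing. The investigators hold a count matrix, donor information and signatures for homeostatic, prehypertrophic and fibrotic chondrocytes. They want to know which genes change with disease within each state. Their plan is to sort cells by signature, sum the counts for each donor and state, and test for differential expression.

The test is only as meaningful as the groups supplied to it. If several states are merged under one name, a change in their proportions can look like gene regulation within a state.

Assigning cells by their highest standard module score invites this error. SCANPY and Seurat select background genes from 25 expression bins. In the very wide uppermost bin, where markers often lie, roughly the top third of genes score too high and the rest too low. A signature thus carries an offset determined by its particular genes, and that offset may exceed the real difference between neighboring states.

The appropriate default is Adjusted Neighborhood Scoring. First combine the chondrocytes from every donor and both conditions, so that all share the same controls. Order the genes by average log-normalized expression. Choose a control size of c = 100 and delete from the signatures any of the c/2 most expressed genes, for which no match exists. Should a signature become very short, lengthen it or lower c.

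Next, taking one signature at a time, remove its members from the ordered genes and calculate a rolling average of gene means over windows of width c. Pair each member with the window closest to its own mean. For every cell, calculate

score = mean over signature genes of (gene expression − mean expression of its paired window).

Assign each cell to its top-scoring state. Because each marker is balanced by equally abundant controls, every signature should average close to zero. Verify this before summing counts, and inspect independently defined clusters for a signature that dominates all of them.

Misassignments will remain, and signatures borrowed from other datasets may produce more. The scores also depend on which cells were included and cannot establish that a state exists. Where chondrocytes form a continuum, analyzing continuous scores is preferable to forcing them into groups.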